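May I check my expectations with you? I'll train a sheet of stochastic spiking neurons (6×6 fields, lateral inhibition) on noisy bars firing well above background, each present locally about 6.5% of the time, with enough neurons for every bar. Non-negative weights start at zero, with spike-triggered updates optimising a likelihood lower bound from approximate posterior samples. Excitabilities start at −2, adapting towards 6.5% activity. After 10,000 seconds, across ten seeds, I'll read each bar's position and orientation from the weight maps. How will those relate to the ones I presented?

It helps to ask where the updates settle. Each spike moves a neuron's weights towards values describing the input present when it fires. A neuron that prefers one bar therefore strengthens its connections from that bar's pixels, while background pixels stay near zero. Since the bars raise firing rates, non-negative weights can represent them.

Approximate sampling and optimising a lower bound could bias that solution. To change a position or orientation, however, the errors would have to assign spikes consistently to the wrong pixels. With bars well above background and inhibition making neurons compete to explain them, most assignments should become unambiguous. The likely effects are somewhat inaccurate weight magnitudes and faint traces of overlapping bars, which would leave the geometry readable.

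Identical zero weights might also seem to leave every neuron learning the same average image. But an excitability of −2 allows spontaneous activity, roughly 12% before inhibition under the usual logistic rule, so different neurons sample different inputs and competition amplifies those differences. Homeostasis recruits silent neurons and restrains those responding to several bars. Its 6.5% target matches each bar's local frequency, which favours one bar per neuron. Your 10,000 seconds provide about 650 seconds of exposure per bar, which should be ample at a sensible learning rate.

You should expect the weight maps to reproduce the presented bars at their correct positions and orientations within each 6×6 field, with no systematic shift or rotation. Which neuron learns which bar will vary between seeds, so convert the maps to input coordinates and match them by shape before comparing runs. An occasional duplicate or mixed map is possible, especially among surplus neurons, but the recovered set should be essentially the one you presented.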